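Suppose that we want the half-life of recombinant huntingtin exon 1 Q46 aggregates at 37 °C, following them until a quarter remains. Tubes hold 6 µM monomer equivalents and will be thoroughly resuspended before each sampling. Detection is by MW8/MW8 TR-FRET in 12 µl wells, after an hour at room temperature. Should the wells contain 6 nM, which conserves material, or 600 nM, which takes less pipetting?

Settling could mimic decay, but resuspension takes care of that. The options differ a hundredfold, however, and that matters whenever an assay has a narrow window. Methods that detect neighbouring labels without washing can lose dilute samples altogether, probably because of background from free label. With clumped antigens, the nominal concentration may also overstate the accessible binding sites.

Here the 6 nM option, though it seems safer against antigen excess, would probably give background at every time, and no half-life could be fitted.

The window has to be known by measurement. For MW8/MW8 TR-FRET it begins near 40 nM and extends about two log units, whereas washed electrochemiluminescence with the same pair reaches picomolar levels. Choose 600 nM, so that the last quarter is still 150 nM. Dilute fivefold and mix 6 µl with 6 µl containing 2 ng MW8-terbium and 20 ng MW8-d2. Confirm proportionality with a twofold titration, suspecting antigen excess if dilution raises the signal.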